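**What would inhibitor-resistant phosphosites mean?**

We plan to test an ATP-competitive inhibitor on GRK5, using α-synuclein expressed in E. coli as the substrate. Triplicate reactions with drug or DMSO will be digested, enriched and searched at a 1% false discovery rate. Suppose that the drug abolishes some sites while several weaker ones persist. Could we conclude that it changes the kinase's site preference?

**Best answer**

Your interpretation assumes that whatever survives blocking a process was produced by that process. Yet a signal with an independent origin survives too, and looks exactly like resistance. Strict identification thresholds don't help, since the signal can be perfectly real.

Recombinant α-synuclein from bacteria can yield phosphosites when no kinase has been added. Their origin is uncertain, with host phosphorylation, stray enzymes and carryover among the possibilities. Both of your arms contain GRK5, so neither would expose them, and you might report altered specificity for a drug that simply switches the enzyme off. Reports from different labs are mixed, so find out what your own preparation does.

Add a third arm containing the same substrate batch, ATP and DMSO, without GRK5. Run it at least in triplicate, because these sites appear intermittently and one clean run proves little. Use identical digestion, enrichment and searching, and inject it first. For each site, extract peak areas from every run and normalise them to a standard added before digestion. Call a site a GRK5 target only if it reproducibly exceeds this arm, and call it resistant only if it still does so with the drug present. Even then, a claim about preference needs occupancy measurements.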